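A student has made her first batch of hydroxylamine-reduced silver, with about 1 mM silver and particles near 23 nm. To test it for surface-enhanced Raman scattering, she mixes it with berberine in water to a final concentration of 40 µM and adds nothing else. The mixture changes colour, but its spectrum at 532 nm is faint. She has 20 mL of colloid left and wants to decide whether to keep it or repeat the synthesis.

**1. What would a quick verdict of "bad batch" get wrong?**

It would blame the silver for a probable overdose. Berberine is a cation and is the only aggregating agent here, so its dose decides which aggregates form. Signal peaks sharply near 1 µM, falls to a plateau several times lower at 10-100 µM, and is undetectable at 0.1 µM. Too little probably fails to neutralise the particles, while excess may reverse their charge, although this explanation is unconfirmed. Her colour change settles nothing, because overdosed samples also aggregate.

**2. What should she do next?**

She should add 25 µL of 20 µM berberine to 475 µL of fresh colloid, giving 1 µM, and measure immediately. Calculating a monolayer dose from c = Nπd²/a, with molar particle concentration N, diameter d and molecular footprint a, will not help. Plausible values of N give about 0.2 to 5 µM, spanning the whole peak.

The optimum is only coarsely known, for one recipe in water. To check it, she can scan 0.1, 1, 10 and 100 µM and refine around the best point, comparing the 1242-1308 cm⁻¹ band area in mixtures of equal age. She should also record extinction spectra and look for the strongest band near 700 nm. Repeat Raman spectra scatter by 5-10%, so smaller differences mean little. If several normalised bands trace the same curve, molecular reorientation is an unlikely cause.

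**3. How can she then judge the batch fairly?**

She should compare it with a trusted batch, both at 1 µM and with identical settings. The analytical enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman), divides each intensity by total concentration and so counts unadsorbed molecules. At 40 µM, even good silver would look poor. Repeating the synthesis makes sense only if her batch remains weak after the dose has been checked.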